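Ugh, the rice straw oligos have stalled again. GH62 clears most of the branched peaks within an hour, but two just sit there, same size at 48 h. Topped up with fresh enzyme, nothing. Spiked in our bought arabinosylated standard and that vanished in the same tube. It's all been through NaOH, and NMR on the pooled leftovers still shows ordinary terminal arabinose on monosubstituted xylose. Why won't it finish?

Most likely those arabinoses sit where your GH62 can't reach them. The spike and top-up rule out dead or inhibited enzyme, and NaOH should have removed esters. I'd consider these causes, in order:

1. A neighbouring branch is in the way. Arabinose or glucuronic acid on the next xylose can block GH62, while GH51 can still work. Some GH62s tolerate crowding, so check both enzymes side by side. Glucuronic acid or xylose-capped arabinose could be overlooked in a pooled spectrum. For the acid, you can try GH115, or GH67 if it is at the non-reducing end, then GH62, but crowding can block GH115 too.
2. The branch is awkwardly placed on a short backbone. Arabinose on an end xylose can look ordinary by NMR yet leave too little chain for your enzyme to grip. GH51 generally handles short oligos and non-reducing end branches well.
3. Your GH62 is slow on that linkage. If your standard is 3-linked, test a 2-linked one, and switch enzyme if it survives.

Split some leftovers into GH51, GH62, glucuronidase plus GH62, and no enzyme, and run them overnight at about pH 5 to 6 and 37 °C. Follow each peak separately, since the causes may differ. MALDI will quickly show their sizes and any uronic acid, which adds 176 Da, or 190 if methylated. Crowding is likely if GH51 removes two arabinoses, or one from an acidic oligo.

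To confirm positions, or if neither moves, collect them separately for 2D NMR or permethylation MS/MS. If you only need the arabinose off and GH51 fails, try 50 mM TFA at 100 °C for 30 to 60 minutes, accepting some backbone cleavage.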